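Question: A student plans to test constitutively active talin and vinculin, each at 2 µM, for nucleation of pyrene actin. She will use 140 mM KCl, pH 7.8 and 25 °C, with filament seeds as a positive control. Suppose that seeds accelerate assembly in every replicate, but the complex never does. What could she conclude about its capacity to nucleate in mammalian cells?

Model answer: The inference runs from an assay sharing one cellular condition to a cell that differs in others. It is unsafe whenever those others could reverse the effect of the first.

Salt probably screens the complex's electrostatic binding, whereas warmth and lower pH plausibly furnish more nuclei. Her design includes only the hindrance, so it leans toward wrongly declaring the complex incapable. The seeds show only that the actin works.

She could conclude little, because raising salt alone can produce a false negative. This pair's nucleation disappears by 75 mM KCl at 20 °C and pH 7.8, yet is strong in 100 mM KCl at 37 °C and pH 7.0. She should adopt the latter three settings together, and verify her complex in 25 mM KCl, pH 7.8, at 20 °C. If the warm assay is positive, she should raise KCl toward 150 mM and test with profilin before making claims about cells.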